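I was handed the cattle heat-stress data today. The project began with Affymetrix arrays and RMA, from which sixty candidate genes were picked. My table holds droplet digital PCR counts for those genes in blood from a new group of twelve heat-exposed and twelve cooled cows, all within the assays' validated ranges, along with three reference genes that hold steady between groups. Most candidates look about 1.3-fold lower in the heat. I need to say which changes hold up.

Lots of small shifts in one direction, in a project that used RMA, make me think of intensity-dependent skew. That arises when summarized array signals remain distorted after normalization, so that unchanged genes of similar brightness move together. If I were testing the array matrix, I would inspect its M-versus-A plots first.

But my numbers are droplet counts from different animals. They never passed through hybridization or RMA, and any bend in the old arrays could only have influenced which genes were nominated. A wrongly nominated gene should simply fail to replicate. I have no reason to fit rank-invariant curves, and forcing sixty selected candidates to centre on zero could remove the very effect I am measuring.

So I'll do the ordinary analysis. I'll divide each concentration by the geometric mean of that cow's three references, take log2, and compare groups with Welch's t-tests. I'll adjust the sixty p-values by Benjamini-Hochberg and report fold changes with confidence intervals. Genes that pass in the predicted direction count as confirmed.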